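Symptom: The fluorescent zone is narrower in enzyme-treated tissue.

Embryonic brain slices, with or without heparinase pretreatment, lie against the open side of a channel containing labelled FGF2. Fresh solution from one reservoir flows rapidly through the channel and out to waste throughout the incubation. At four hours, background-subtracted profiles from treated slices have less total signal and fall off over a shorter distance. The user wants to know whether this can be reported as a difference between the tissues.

The channel is continuously refilled, which holds both groups at the same source concentration. A weak late gradient becomes ambiguous when the source is a finite store, such as a soaked bead, that one tissue can deplete faster than another. That situation calls for source measurements and earlier sampling. Here, flow replaces whatever the slices remove.

Proceed with the usual endpoint comparison. Calculate each slice's profile area and decay slope, compare the groups with confidence intervals, and report the difference as an effect of the treated tissue at four hours.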